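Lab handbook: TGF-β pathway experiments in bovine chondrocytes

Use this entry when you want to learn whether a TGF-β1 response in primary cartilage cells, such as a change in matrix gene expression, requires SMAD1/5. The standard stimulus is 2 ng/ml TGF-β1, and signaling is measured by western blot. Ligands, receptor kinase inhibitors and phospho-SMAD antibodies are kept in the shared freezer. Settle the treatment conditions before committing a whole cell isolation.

Most people would reach for 1 µM LDN-193189 and prove it on BMP4. That proof is insufficient: in MDA-MB-231 and NMuMG mammary cells, this dose blocks BMP4-driven SMAD1/5 phosphorylation while some TGF-β-driven phosphorylation continues.

1. Harvest at the phospho-SMAD1/5 peak, generally near one hour, because a faded signal can be mistaken for inhibition.
2. Compare LDN-193189 alone with LDN-193189 plus TGF-β1. Extra phospho-SMAD1/5 in the second sample reveals a remainder that could drive your response.
3. If you see it, include SB-431542 at 0.125 or 0.25 µM, the NMuMG and MDA-MB-231 doses respectively. Partly inhibiting TGFBR1 alongside LDN-193189 removes the remainder in those lines.
4. Blot phospho-SMAD2 too, since selectivity depends on dose and 10 µM SB-431542 silences both arms.

Is success guaranteed? The recipe is dependable in the two mammary lines, where it leaves phospho-SMAD2 largely intact. For primary chondrocytes, the concentrations are just a reasonable first attempt. Adopt them when your own blot shows no induced phospho-SMAD1/5 and a preserved SMAD2 response.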